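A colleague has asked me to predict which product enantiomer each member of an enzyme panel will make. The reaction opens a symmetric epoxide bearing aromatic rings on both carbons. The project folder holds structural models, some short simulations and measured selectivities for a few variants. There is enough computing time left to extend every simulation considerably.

The routine move is to extend the runs and count near-attack conformations, but that would only sharpen a number that may have the wrong sign. Simulated water stops around 2.8 Å from carbon, while the transition state lies near 2.4 Å. With aromatic substituents, that last stretch apparently brings the decisive crowding and orbital overlap. Symmetry won't cancel them in a chiral pocket.

I'll spend the time on both transition states. Each variant needs an active-site cluster of 300–350 atoms, including the pocket lining, properly protonated, hydrogen-capped and pinned at selected boundary atoms. I'll optimize the reactant and both saddle points at B3LYP-D3(BJ)/6-31G(d,p), then apply that level's zero-point and SMD (dielectric 4) corrections to 6-311+G(2d,2p) energies. The unwanted-minus-wanted difference gives ee ≈ tanh(ΔΔE/2RT), and the height above the reactant warns me of sluggish variants.

This approach has had little testing, so the parent and measured variants go first. I need to see both preferences reproduced, and their errors will tell me which gaps are too close to call.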